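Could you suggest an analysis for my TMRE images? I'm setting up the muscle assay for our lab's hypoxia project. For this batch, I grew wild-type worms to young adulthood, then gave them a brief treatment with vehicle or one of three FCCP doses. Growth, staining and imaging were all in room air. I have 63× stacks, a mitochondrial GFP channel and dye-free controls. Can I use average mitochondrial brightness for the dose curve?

Yes, use the average. It becomes misleading after severe hypoxia, when TMRE also stains protein aggregates that can disguise a drop in potential. Your animals stayed in room air, where such puncta are rare, so you need no exclusion step. Subtract the dye-free background, define mitochondria from GFP so that dim ones still count, and measure mean TMRE in unsaturated, focused slices. Express each worm relative to that day's vehicle group and plot against dose. You can read a falling curve as depolarization in the usual way.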